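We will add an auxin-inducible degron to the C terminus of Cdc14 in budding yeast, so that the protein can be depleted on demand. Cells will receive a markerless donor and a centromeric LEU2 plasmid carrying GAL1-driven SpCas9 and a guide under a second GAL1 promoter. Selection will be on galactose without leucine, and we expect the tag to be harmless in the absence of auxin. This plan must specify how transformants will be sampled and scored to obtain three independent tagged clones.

We will sample the small colonies and pass over the large ones, even though the tag should not affect growth. On this plasmid, the two GAL1 promoters recombine, removing the Cas9 cassette and leaving LEU2 functional. The resulting colonies are large, and only around one large colony in twenty is edited. With an effective guide, as many as nine in ten small colonies carry the insertion. Choosing the most vigorous transformants would thus spend most of our reactions on untagged cells.

**Growth.** Selective plates will contain 20 g/L galactose and be incubated for 4 days at 30°C. We will use plates with well-separated colonies, so that crowding does not confuse the sizes.

**Sampling.** Twelve small colonies will be patched on the same medium and grown for a further 1–2 days at 30°C. This schedule is a convenient choice and can be adjusted.

**Scoring.** Each patch will be tested by PCR across the 3′ end of CDC14, with the parent strain as the untagged control. A product lengthened by the size of the degron will count as a candidate. A failed reaction will be repeated. Candidates will count as tagged only when sequencing shows a correct, in-frame insertion.

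**Interpretation.** The fraction tagged will be reported as a fraction of small colonies, since it does not describe the whole plate. We will not treat small size on the selection plate as evidence that the degron impairs Cdc14. Clones with harmless edits grow normally once the plasmid is gone, so fitness will be assessed after plasmid loss.

**Decision.** Choosing by size cannot compensate for a weak guide. If few or none of the small colonies are tagged, we will review the guide and try another. If at least three pass sequencing, we will cure three of the plasmid and take them into the depletion experiments.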